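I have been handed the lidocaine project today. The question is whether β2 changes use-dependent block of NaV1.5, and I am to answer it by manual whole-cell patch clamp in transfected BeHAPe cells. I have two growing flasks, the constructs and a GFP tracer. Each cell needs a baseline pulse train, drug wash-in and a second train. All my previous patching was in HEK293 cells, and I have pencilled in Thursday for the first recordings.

Thursday is too soon. My habit of triturating in fresh medium would give these cells two reasons to bleb, and blebs can stop me sealing at all. Adding β2 back won't rescue them.

So my first job is conditioned medium. I'll take a flask to confluence in IMDM with 10% serum, leave it a further week, then collect the medium, filter at 0.22 µm and refrigerate it. Younger medium would be an untested shortcut.

I also need 10 µm nylon mesh, since our 40 µm strainers pass clusters. A day after transfecting, I'll detach with Versene, wash and resuspend in conditioned medium, and strain straight away, barely pipetting. The cells then stay in that medium overnight, thinly plated.

They only keep their shape for about half an hour in bath solution. Sealing, settling and lidocaine must all fit inside that, so I'll plate plenty of dishes and budget one cell each.

I have no published seal rate to plan from, just one lab's observations. I'll run a trial day and, if blebs are everywhere, check medium, pipetting and bath time first.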